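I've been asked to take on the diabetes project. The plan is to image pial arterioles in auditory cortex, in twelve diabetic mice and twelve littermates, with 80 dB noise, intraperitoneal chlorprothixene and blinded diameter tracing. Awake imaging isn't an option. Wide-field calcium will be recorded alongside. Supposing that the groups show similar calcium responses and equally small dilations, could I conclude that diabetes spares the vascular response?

What bothers me is that both groups share a treatment that could act on the endpoint. Giving everyone the same drug feels like a control, but if it pushes a response close to zero, it leaves no room for a difference. Evidence that an earlier stage works wouldn't tell me that this had happened.

In my case the calcium would show that sound reached the cortex. It wouldn't show that the arterioles were free to widen. Two nearly flat traces would underestimate any deficit, and I might report healthy vessels in mice with real vascular disease. So I couldn't draw that conclusion.

The specific hazard is that chlorprothixene can remove most evoked arteriolar dilation while sparing the wide-field neuronal signal. Alpha-1 receptor blockade on smooth muscle is one possible reason. With results mixed across labs, I need my own check.

I'll drop the sedative altogether and run both groups on about 1% isoflurane, which should give a later but undiminished response. I'll stay below about 1.5%, above which blunting is reported, and wait for stable baselines. Diabetic mice need their own pilot to set the peak window. I'll interpret a null result only if the littermates' dilation plainly exceeds their silent-trial fluctuations.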